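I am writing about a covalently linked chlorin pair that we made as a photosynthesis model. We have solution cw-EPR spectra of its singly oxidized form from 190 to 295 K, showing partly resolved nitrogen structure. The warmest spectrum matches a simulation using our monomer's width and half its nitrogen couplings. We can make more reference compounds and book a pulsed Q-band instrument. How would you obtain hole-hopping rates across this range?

The priority is to separate unresolved proton couplings from the true residual width. Hopping narrows the proton contribution by up to √2, while finite exchange adds broadening. These can cancel, so your match demonstrates neither negligible protons nor the fast limit. Nitrogen-only simulations may still fail or overestimate rates.

1. Use a monomer that includes the linker, and fit its resolved couplings. Compare its near-infrared bands with the dimer's, since EPR narrowing cannot distinguish hopping from coherent delocalization, where this model does not apply.

2. Record frozen-solution proton ENDOR of both compounds, for example Q-band Mims at 80 K. Matching spectra support transferring the monomer's couplings.

3. Simulate the ENDOR before trusting DFT, which can put too much spin on the linker. If necessary, fit the fraction of spin on the core, preserve the DFT pattern within each fragment, and recalculate tensors with distributed point dipoles. These tensors are traceless, so add contact terms, for example rescaled DFT values.

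4. Put the largest isotropic proton couplings into the exchange model alongside nitrogen. Each nucleus couples only while the spin occupies its site.

5. At each temperature, refit the monomer's residual width with this same model and negligible exchange. Do not skip this, because the apparent width already contains the protons and would count them twice.

6. Fix those widths and fit only the rate to each dimer spectrum. Estimate uncertainty from the rates that raise the root-mean-square deviation by 5%.

7. Measure a similarly sized, fully delocalized dimer as a tumbling control. Leave temperatures where it broadens out of any Eyring analysis.

Support for this procedure comes from a single dimer, and the cancellation and direction of bias are theoretical inferences. Fit your spectra with and without protons, using the appropriate monomer width for each model, to measure the difference yourself.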